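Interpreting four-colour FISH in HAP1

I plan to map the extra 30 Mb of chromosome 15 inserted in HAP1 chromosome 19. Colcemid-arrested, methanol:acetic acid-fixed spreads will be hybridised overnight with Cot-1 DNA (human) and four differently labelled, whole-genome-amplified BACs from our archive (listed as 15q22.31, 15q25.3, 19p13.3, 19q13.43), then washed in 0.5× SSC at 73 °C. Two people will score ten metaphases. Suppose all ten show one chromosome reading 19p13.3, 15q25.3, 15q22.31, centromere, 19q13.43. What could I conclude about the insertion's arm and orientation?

Let's draw the distances first and see whether compaction could scramble the order. Chromosome 19 is about 59 Mb, with roughly 26 Mb on the p side and 33 Mb on the q side. Our chromosome 15 probes lie near 65 and 86 Mb, about 20 Mb apart. Metaphase FISH orders signals separated by a few megabases, so we have a severalfold margin. A twisted chromatid might mislead us once, but hardly ten times in the same direction.

Next, could we be naming the arms wrongly? Adding 30 Mb to 19p makes it about 56 Mb, so it becomes the physically longer arm, and morphology alone could mislead us. Our terminal probes deal with that, because the insert lies between the 19p marker and the centromere.

That does put weight on the archive labels. A random wrong BAC would usually light up another chromosome, so a convincing false answer needs something much more specific, such as a swap within a pair. The intact chromosome 15 in each spread checks one pair for us, since it should read centromere, q22.31, q25.3. We have no normal 19 in HAP1, but a p insertion predicts arms of roughly 56 and 33 Mb, against 63 and 26 Mb for a q insertion. That is only a rough check, and end-sequencing or one normal spread would confirm the identities, but nothing in this pattern suggests a swap.

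We can conclude that the segment is inserted in 19p, proximal to our 19p13.3 probe, with its 15q22.31 end towards the centromere and its 15q25.3 end towards the p telomere. It keeps its original centromere-to-telomere polarity, so it is a direct insertion in that sense, although its coordinates run opposite to those of the chromosome 19 reference. Exact breakpoints and small internal rearrangements remain unresolved.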